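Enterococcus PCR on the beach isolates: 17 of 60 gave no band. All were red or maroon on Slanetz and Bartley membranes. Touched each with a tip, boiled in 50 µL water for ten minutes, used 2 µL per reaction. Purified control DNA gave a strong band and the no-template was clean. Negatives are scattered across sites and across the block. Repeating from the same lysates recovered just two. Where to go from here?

My best bet is the lysates. Enterococci lyse poorly in boiling water, and picks from membranes can carry inhibitors or too many cells. Your purified control tests neither problem. Some negatives may also be real, since Aerococcus and some staphylococci grow red on Slanetz and Bartley.

Streak the 15 remaining negatives onto TSA or blood agar, along with two previous positives as extraction controls. Suspend a 1 µL loopful of fresh growth in 100 µL of 5% Chelex, heat at 95 to 100 °C for 10 to 15 minutes, spin, and use 2 µL of supernatant, avoiding the beads. From the same plates, do a Gram stain, catalase and bile aesculin at 44 °C. Enterococci are Gram-positive cocci, catalase negative and aesculin positive.

While those grow, run a few old lysates at 1:10, and also neat with a little control DNA added. A band on dilution or a failed spike means inhibition, so dilute routinely. If the spike amplifies, suspect poor lysis or another organism.

For anything still negative, run a universal 16S PCR. No band means the extraction needs lysozyme pretreatment or bead beating. A good band suggests it isn't an Enterococcus, or is a species your primers miss, which sequencing that product or MALDI-TOF will settle. Don't score them as negative until you know they contain amplifiable DNA.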